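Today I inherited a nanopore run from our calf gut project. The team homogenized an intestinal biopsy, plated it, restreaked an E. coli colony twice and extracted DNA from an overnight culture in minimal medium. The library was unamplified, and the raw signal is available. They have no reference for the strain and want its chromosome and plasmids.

Native E. coli reads carry Dam adenine methylation, whereas mammalian reads do not. That matters when host DNA dominates a run, because host repeats can escape alignment and assemble into false plasmids unless I also select for the mark. But this DNA came from a purified colony grown on its own, so the calf material was left behind during isolation. Methylation selection would have no host reads to remove and might cost me a small plasmid. I'll filter on quality, assemble normally, and inspect the graph and coverage.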